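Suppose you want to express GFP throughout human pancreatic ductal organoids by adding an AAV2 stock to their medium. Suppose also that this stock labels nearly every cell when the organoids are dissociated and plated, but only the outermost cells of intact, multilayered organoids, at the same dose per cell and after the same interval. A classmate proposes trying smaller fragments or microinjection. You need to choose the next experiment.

**When should weak organoid labelling make you question the serotype?**

Question it when the vector was picked by habit or for its performance in animals, especially if it also fails on exposed cells. In human stem-cell-derived kidney organoids, AAV2 and AAV9 label poorly while AAV6 labels broadly, and the same gap appears in monolayer outgrowths. Penetration alone cannot explain that pattern, so comparing serotypes, AAV6 among them, comes before changing delivery.

**Which fact settles the present case?**

The stock labels nearly all the dissociated cells at the same dose per cell. It therefore transduces these cells well when it can reach them. Together with the labelled rim and dark interior, this points to access as the limitation, and a serotype screen is not the priority.

**What should you do next?**

Follow your classmate's proposal. Compare fragmented and injected organoids with intact ones given vector in the medium, holding stock, dose and timing constant. Section them and count labelled interior cells. Keep AAV2, and adopt whichever delivery method reaches the interior while preserving the structure you need.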